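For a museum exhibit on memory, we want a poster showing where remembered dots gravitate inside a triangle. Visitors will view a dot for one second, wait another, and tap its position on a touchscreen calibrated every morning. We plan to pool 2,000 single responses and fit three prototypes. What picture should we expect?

Best answer: Daily calibration should take care of touchscreen offset, but your picture is partly decided already. Constrain a model wrongly and its remaining parameters compensate. Scoring a rat's satiety as waiting time divided by meal size assumes no baseline wait and an empty gut, so it overstates satiety after small meals.

You will get three points because you requested three. Additional attractors will be folded into their positions, and the poster may show too few, wrongly placed.

Allotting one prototype per corner doesn't test the count. Instead, make each visitor's answer a later visitor's dot, using about 500 randomly started chains of around 20 steps, extended if they haven't stabilised. Plot the whole density, smoothed at about 0.025 of image size, and expect graded patches toward edges and vertices. Mark only peaks that recur across halves of the chains and smoothing widths, and print the viewing time and smoothing in the caption.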